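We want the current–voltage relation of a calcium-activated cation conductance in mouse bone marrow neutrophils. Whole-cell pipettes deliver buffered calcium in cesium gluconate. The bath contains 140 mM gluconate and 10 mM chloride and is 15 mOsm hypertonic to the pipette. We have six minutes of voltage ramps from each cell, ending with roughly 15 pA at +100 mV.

Start with what produces the trace:

Measured current = cation current + anion current + proton current + leak.

Break-in begins dialysis, which activates LRRC8A-dependent anion channels even in shrinking neutrophils. Mild hypertonicity therefore cannot eliminate the second term.

At strongly positive voltages, that term reflects anion entry and scales approximately with external [Cl⁻] + 0.16[gluconate], where 0.16 is gluconate's relative permeability. Here, 10 + 0.16 × 140 gives about 32 mM, a fifth of ordinary saline's chloride. Tens of picoamperes in chloride could thus leave around ten, rivaling our signal. This is only an estimate, so measure the residue.

It follows that we must block the channels or avoid dialysis. Amphotericin perforated patch avoids activation but cannot deliver buffered calcium. We therefore keep 100 µM NPPB in the bath throughout, after checking that it spares our conductance.

Low ionic strength enhances activation, so hold the pipette's ½Σcz² (concentration c, charge z) near 150 mM. Suppress proton current with 100 µM free Zn²⁺.

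Finally, exchange bath gluconate for chloride, matching free divalents and correcting junction potentials. Increased outward current means incomplete block.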